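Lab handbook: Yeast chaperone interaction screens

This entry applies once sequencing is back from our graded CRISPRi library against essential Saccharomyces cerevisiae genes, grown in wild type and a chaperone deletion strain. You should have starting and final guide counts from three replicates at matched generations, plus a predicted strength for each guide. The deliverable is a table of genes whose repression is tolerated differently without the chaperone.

1. Convert counts to log2 fold changes against non-targeting guides, and rescale strength to 0–1, so the strains share axes.

2. Fit a sigmoid per gene and strain, allowing a negative midpoint and a nonzero intercept. Keep uniformly depleted genes, because even feeble guides can repress enough to hurt.

3. Average the deletion-minus-wild-type gap over all strengths. This area captures gradual responses.

4. Take the same gap at strength zero for every gene, or at the lowest shared strength if zero is not covered. This is the crucial step. When an already sensitive gene becomes more sensitive, both curves are mostly bottomed out, so area barely changes.

5. Run a paired bootstrap, including replicates, and list genes whose 95% interval excludes zero on either score, noting score and sign. Adjust both sets of tests together for false discovery control. Never filter on area first, as that discards what step 4 recovers.

6. Confirm that several adequately counted weak guides agree, because one mispredicted guide can shift an intercept.

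7. Retest key hits individually alongside non-targeting controls. A weak guide should distinguish the strains, while a strong one should impair both.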